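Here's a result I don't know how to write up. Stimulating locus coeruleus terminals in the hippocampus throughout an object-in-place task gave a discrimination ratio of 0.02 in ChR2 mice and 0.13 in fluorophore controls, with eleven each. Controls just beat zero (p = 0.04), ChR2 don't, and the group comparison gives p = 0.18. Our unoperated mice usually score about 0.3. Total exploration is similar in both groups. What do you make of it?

I'd write this up as inconclusive. One group beating chance while the other doesn't is not evidence that they differ, and your direct comparison doesn't establish an impairment. Working back from your p value, the difference of 0.11 has a 95% confidence interval of roughly −0.06 to 0.28, which covers both no effect and complete loss of discrimination.

The more useful finding is that your controls score less than half your usual value, leaving little room to detect a deficit. My first suspect is tethering and handling, followed by distraction or heating from prolonged light, then hippocampal damage from the fibres. Similar exploration argues against a gross motor or motivational problem, though your unoperated figure is historical, so the batch or objects could also differ.

To separate these, retest the controls with fresh objects while untethered, tethered without light, and tethered with light, in counterbalanced order. If the tether matters, give about five days of tethered habituation. If light matters, shield the ferrules and reduce the power or duty cycle. If they are poor throughout while concurrent unoperated mice do well, check the histology and consider thinner fibres or a shorter delay.

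For now, you could write: "Discrimination did not differ significantly between ChR2 and control mice (0.02 versus 0.13, n = 11 per group, p = 0.18). Controls performed above chance (p = 0.04) but below historical unoperated levels, limiting sensitivity to an impairment." Show individual animals and the exact confidence interval.

Restore control performance before repeating it. Your numbers imply a standard deviation near 0.19, so 80% power needs about 45 mice per group for this difference, but about 15 for a difference of 0.2. I'd also stimulate during sample and test in separate sessions, since stimulating throughout confounds encoding with retrieval. Flashes during the test may distract even controls that tolerate them during sampling. This may not happen in your task, so pilot each schedule, confirm that controls clearly beat chance, and base group sizes on those scores.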